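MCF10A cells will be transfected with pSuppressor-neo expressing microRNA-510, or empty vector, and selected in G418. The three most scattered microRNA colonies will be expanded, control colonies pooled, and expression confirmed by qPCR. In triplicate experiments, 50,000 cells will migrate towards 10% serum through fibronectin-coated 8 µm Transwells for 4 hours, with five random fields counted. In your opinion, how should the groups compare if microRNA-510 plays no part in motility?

My first thought is that an irrelevant microRNA should leave the two groups migrating equally, but that requires them to be alike in everything else. Here I notice that the microRNA colonies are chosen for being the most scattered, while the controls are pooled regardless of appearance.

Scattering is closely related to what the Transwell measures. A colony spreads out when its cells adhere weakly to each other and move readily. MCF10A cultures are heterogeneous and plastic, and they can yield loose, mesenchymal-looking colonies without any transgene effect. Integration sites and G418 selection add further variation. By picking the three most scattered, I would be taking the motile end of that distribution and comparing it with the average.

Would the difference last long enough to matter? Some scattering simply reflects local density and would vanish on replating. But clonal differences in epithelial or mesenchymal state often persist through expansion, and a four-hour assay on fibronectin should be sensitive to them. As a rough estimate, twofold or larger differences would be unsurprising, which is as large as the effect I might hope to attribute to the microRNA. Growth differences worry me much less, since four hours allows little division.

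The planned checks don't remove this bias. The qPCR shows that the microRNA is expressed, without showing that it caused the scattering, and triplicate experiments just measure the same selected clones again. Even agreement among all three clones is expected, since they were chosen by the same criterion.

So I expect the microRNA-510 clones to migrate more than the pooled controls even if the microRNA plays no part in motility. To test its role, I would compare pools from both transfections, or pick clones from both without regard to shape. The three most scattered empty-vector colonies would show how much selection alone contributes, and a transient mimic in parental cells would provide an independent test.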